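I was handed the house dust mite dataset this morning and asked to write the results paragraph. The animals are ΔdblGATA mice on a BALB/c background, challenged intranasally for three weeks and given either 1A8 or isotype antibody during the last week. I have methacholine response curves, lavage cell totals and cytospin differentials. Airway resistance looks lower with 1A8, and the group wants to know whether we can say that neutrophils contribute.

Data like these come from an antibody coating Ly6G-bearing cells, which the mouse then clears. The change in resistance reflects whichever cells were removed, so I need to think about what was there to remove.

In allergic lungs, that can include eosinophils, many of which may carry some Ly6G. With wild-type mice I would count them using a gate that ignores Ly6G and, if they had dropped, ask for an anti-CCR3 comparison before crediting neutrophils.

These animals are ΔdblGATA, though, and that strain lacks eosinophils. Neither group had an eosinophil infiltrate to lose, so its loss cannot account for the gap between them. An extra depletion arm would tell me nothing useful.

I'll do the ordinary analysis. Multiplying each lavage total by its cytospin neutrophil fraction gives me absolute numbers, unaffected by masking of Ly6G. Percent depletion is then 100 × (1 − treated count / isotype count). Next I'll compare the methacholine curves. If depletion is good and the difference holds up, I'll write that neutrophils contribute to airway hyperresponsiveness in this strain.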